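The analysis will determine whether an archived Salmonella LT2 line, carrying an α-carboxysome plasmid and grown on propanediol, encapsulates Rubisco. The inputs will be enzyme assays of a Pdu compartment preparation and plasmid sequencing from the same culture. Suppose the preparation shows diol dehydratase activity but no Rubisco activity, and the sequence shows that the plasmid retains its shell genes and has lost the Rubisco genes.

In LT2 making both complete compartments, a Pdu preparation lacks detectable Rubisco activity even when that enzyme is encapsulated. Such cells call for both standard purifications, with both enzymes assayed in each. Here, however, the sequence settles the matter independently of recovery, because cells without Rubisco genes cannot make the enzyme. No carboxysome purification will therefore be added. We will report dehydratase activity from the Pdu preparation as usual and conclude that this line encapsulates no Rubisco, citing the gene loss as the evidence.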